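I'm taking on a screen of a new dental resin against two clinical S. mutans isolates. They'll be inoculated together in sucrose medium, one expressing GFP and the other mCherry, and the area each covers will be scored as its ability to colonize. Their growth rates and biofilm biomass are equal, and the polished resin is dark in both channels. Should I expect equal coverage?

Resin autofluorescence would be most people's first thought, but this material gives no background.

What bothers me is that each contestant is scored through a different piece of added equipment. If that equipment changes behavior, the score reflects both, with no way to divide the credit.

Area depends on shape: the same cells cover less ground when heaped up. An mCherry construct can make one clinical S. mutans isolate aggregate and have no visible effect on another. If my red isolate is susceptible, it would probably score low, and I'd credit the resin with selectively repelling it. The effect is thinly documented and unexplained, so I can't put odds on that.

I therefore can't predict equal coverage, and equal growth and biomass don't vouch for the labels. I'll first make the opposite color of each isolate, then image all four alone on the resin, alongside the unlabeled parents and with the same counterstain. Three independent experiments with five stacks per sample should reveal any large, consistent departure from a parent. I'll inoculate the screen only with strains that pass, and won't average in a color swap containing an altered one.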